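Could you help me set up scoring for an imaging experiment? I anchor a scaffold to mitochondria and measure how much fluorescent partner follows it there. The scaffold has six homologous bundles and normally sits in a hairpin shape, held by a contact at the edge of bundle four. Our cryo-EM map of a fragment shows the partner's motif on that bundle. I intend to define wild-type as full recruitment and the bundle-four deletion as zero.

First, drop that scale, because the deletion may recruit more than wild-type. Removing bundle four could release the hairpin and expose other bundles whose binding outweighs the missing site. Wild-type may therefore lie near the bottom of your range.

Define zero with the anchor alone, and report mitochondrial partner enrichment per unit of anchored scaffold. Use a partner lacking its motif as the negative control with both scaffolds. If recruitment rises, test the bundles individually before doubting your map. A rise alone does not prove that the hairpin opened.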